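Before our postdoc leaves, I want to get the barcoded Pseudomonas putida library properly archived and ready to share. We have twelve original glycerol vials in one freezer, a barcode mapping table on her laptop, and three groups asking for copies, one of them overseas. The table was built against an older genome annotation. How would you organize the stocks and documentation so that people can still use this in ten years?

Get the mapping table off the laptop and split the vials between freezers this week, since either could be lost in a single accident. Then have her make one large distribution batch before she goes.

Keep ten originals as untouched masters, divided between two alarmed minus 80 freezers, ideally in different buildings. Use one for expansion and reserve one for a second attempt. Thaw the whole vial into 100 to 250 mL LB with the library's antibiotic, aiming for at least 100 viable cells per mutant, and grow at 30°C only to mid-log to limit skew. Freeze 50 to 100 single-use 1 mL aliquots in 15% glycerol, with cryogenic labels giving library, batch and date. Sequence barcodes from the original and a thawed new aliquot, recording diversity and viable count as your baseline.

For the data, the essential record is each barcode's position and strand, stored with the exact genome sequence and its versioned accession. Preserve the old table unchanged. If only the annotation has changed, reassign genes by coordinate and keep both sets of locus tags. If the assembly has changed, remap the raw reads. Put those reads in SRA or ENA, and the tables, genome, annotation, scripts and baseline counts on Zenodo for a DOI. Include a plain-text README covering the parent strain, transposon, marker, primers, protocols and batch history, and name a permanent staff member as custodian.

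Send each group two or three aliquots on dry ice, asking them to expand once and sequence their own starting samples. Start transfer agreements now, and ask your biosafety office about GMO shipping and overseas import and export requirements, which can take weeks. Use a courier that replenishes dry ice. If requests keep coming, ask a repository whether it accepts pooled libraries.

Finally, have someone else go from vial to gene scores using only the README while she is still there to fill the gaps.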